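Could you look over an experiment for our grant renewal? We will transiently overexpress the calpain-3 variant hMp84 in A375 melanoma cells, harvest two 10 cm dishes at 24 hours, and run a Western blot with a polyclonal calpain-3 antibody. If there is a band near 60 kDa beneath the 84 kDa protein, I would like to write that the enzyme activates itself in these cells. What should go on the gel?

Put sequence-verified hMp84 C42S, the active-site mutant, on the gel beside wild type and empty vector. In A375 cells this inactive protein gives much the same fragments as the wild type, so a 60 kDa band does not prove self-cleavage. Transfect all three in parallel. At 24 hours, collect attached and floating cells separately and blot both, because the wild type makes cells detach. Check loading and compare the patterns. Expect the smaller band in the mutant too, and leave any shared band out of the renewal's argument for activation.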